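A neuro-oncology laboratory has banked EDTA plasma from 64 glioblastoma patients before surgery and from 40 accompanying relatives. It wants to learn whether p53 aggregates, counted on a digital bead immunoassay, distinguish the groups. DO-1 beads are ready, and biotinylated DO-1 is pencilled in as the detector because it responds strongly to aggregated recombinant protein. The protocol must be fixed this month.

Keep DO-1 for capture, try biotinylated PAb240 for detection, and let real plasma decide between the detectors.

The reason follows from what lights a bead. Capture occupies one epitope, so detection with the same antibody requires a second copy. Aggregates have spare copies, but so do native p53 dimers and tetramers, which cannot be assumed to dissociate in plasma. Thus:

DO-1 signal = blank + native oligomers + aggregates.

The middle term probably explains why controls read high. PAb240 needs an epitope uncovered by unfolding, giving:

PAb240 signal = blank + unfolded aggregates + other unfolded p53.

The signal shrinks, but contrast improves. Recombinant aggregates in buffer do not reproduce the native background, so they favour the wrong detector. The procedure follows.

1. Run both detectors on at least ten patients and ten identically collected controls. Select for group separation and controls near the blank, even at the cost of brightness.
2. For these runs, bath-sonicate 20 µL plasma in ice water for five minutes and add 80 µL diluent. Capture for 30 minutes at 30°C. Incubate with 0.3 µg/mL detector, then 150 pM streptavidin-β-galactosidase, for ten minutes each, washing after every step. Tune concentrations by signal-to-blank ratio and dynamic range.
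3. Because recombinant aggregates vary in size and structure, use them only as positive controls. Calibrate with 15 nm carboxylated silica particles carrying equal amounts of both PEG-spaced epitope peptides, coupled with EDC and sulfo-NHS.
4. Fit a four-parameter logistic curve weighted by 1/y², report particle equivalents, and read the detection limit at the blank mean plus 2.5 standard deviations.
5. Confirm separation after normalising to total protein, and investigate extreme values for anti-mouse interference.
6. Because unfolded monomers can contribute, perform pull-down and super-resolution imaging with the same pair, comparing cluster sizes against denatured monomer.

Clinical evidence is limited, so validate any cutoff independently. A raised value establishes neither TP53 mutation nor brain tumour type.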